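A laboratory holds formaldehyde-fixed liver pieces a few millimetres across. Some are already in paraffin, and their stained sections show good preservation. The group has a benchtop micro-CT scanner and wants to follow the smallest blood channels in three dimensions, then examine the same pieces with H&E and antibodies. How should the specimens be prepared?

X-ray contrast in unstained tissue comes mainly from density steps. Protein is about 1.35 g/cm³ and wax about 0.90, leaving only 0.45.

That can reveal cells if noise and blur are low. Therefore pilot unstained paraffin first, with narrow cores, scans lasting hours, drift correction and phase retrieval. Compare the slices with stained sections of the same core, because liver can stay indistinct.

If sinusoids cannot be followed, enlarge the step. Air in the spaces gives 1.35 − 0 = 1.35 g/cm³, roughly triple, which leads to freeze-drying:

1. Acidify fixed, unstained tissue with acetic acid.
2. Wash in phosphate-buffered saline, then ultrapure water.
3. Dehydrate in ethanol, snap-freeze and lyophilise to constant mass in an ethanol-tolerant dryer.
4. Scan dry, held rigidly in a closed, thin-walled holder.
5. Rehydrate and embed in paraffin for H&E and immunostaining.

Architecture largely survives, but volume can fall to about 30%, so lengths scale by 0.30^(1/3), about two-thirds. Evidence for drying is limited and laboratories get mixed results, so measure your own shrinkage and check each antibody against a conventionally processed neighbouring piece.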